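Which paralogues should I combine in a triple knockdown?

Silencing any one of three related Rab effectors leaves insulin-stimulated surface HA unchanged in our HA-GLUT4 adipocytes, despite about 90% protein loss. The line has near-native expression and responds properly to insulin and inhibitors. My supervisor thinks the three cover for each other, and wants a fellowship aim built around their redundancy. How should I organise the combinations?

Best answer: First repeat the single knockdowns in parental adipocytes, staining endogenous surface GLUT4. A normal-looking reporter can miss real depletion effects, so there may be no redundancy to explain. Before running combinations in the tagged line, silence about ten known regulators in both lines and regress reporter-line knockdown/control ratios on parental ratios. Do likewise for endogenous transferrin receptor. You want slopes near one with little excess scatter, and a flat slope for GLUT4 alone implicates the reporter. Evidence comes from only one construct, so test yours. Pursue redundancy if the parental singles are also negative.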